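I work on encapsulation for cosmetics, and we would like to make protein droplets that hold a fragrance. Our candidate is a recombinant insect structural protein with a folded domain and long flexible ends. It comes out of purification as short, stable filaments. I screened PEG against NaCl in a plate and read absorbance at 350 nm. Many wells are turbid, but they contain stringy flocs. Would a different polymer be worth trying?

Another polymer may simply bundle the same filaments. Their flexible ends could be trapped by assembly, so test the separated subunits before buying more crowders.

Follow filament size by light scattering and domain folding by circular dichroism as you raise urea. You want the smallest dose that breaks up filaments with the domain intact. Pretreat the protein, then maintain that dose after mixing. For an illustrative target of 3 M, combine 60 µL of protein in 4 M urea with 40 µL of 1.5 M urea, 25% PEG 8000 and 250 mM NaCl, all buffered.

Inspect the wells for spheres after fifteen minutes, since absorbance also rises with flocs. Include your original mixture, protein with urea only, and protein in buffer. Then try a variant that cannot polymerize, leaving urea out. Droplets from it would support disassembly as the explanation and give you a more practical ingredient.

Success with your material is uncertain. This will fail if the domain unfolds before the filaments separate, or if condensation requires filaments.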